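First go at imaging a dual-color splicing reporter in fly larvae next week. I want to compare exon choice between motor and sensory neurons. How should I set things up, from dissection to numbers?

I'd image native fluorescence in lightly fixed third instar fillets and compare cell bodies. Don't substitute motor terminals for somata: with mutually exclusive exons, terminals can favor the dominant exon more strongly, mimicking a cell-type difference. That may not hold for your gene, so measure them separately if you want both.

Assuming a UAS reporter, use OK371-GAL4 for motor neurons and ppk-GAL4 for class IV sensory neurons. A pan-neuronal driver such as nSyb-GAL4 gives you both in one animal, which is better if you can identify the cells confidently. Raise everything at 25°C with one reporter copy.

- Pin wandering larvae dorsal side up on Sylgard in cold calcium-free HL3.1. Cut along the dorsal midline and remove the gut and fat body, keeping the CNS. Open a few ventrally if you want the dorsal sensory clusters undamaged.
- Fix in 4% PFA for 20 minutes, wash three times in PBS, and mount in a glycerol-based medium. Avoid methanol, keep the slides dark, and image within a day or two.
- Use a 40x oil objective, sequential channels, 12 or 16 bits, a pinhole near 1 Airy unit and 1 µm steps. Set exposure on the brightest sample and keep it fixed. Take the dorsal motor neurons in the nerve cord and ddaC in the body wall, from consistent segments.
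- Include driver-only larvae for autofluorescence and, ideally, single-color controls for bleed-through.
- In Fiji, draw masks on the summed channels, subtract local background from each color, and calculate log2 of inclusion over skipping signal (or exon B over A). Measure 5 to 10 cells per type in about 10 larvae, across three independent crosses. Average within each larva, since cells aren't independent replicates.
- If a color-swapped line exists, image it identically to check that differences follow the exon. For each cell type and compartment, sqrt(R1 × R2) cancels color bias, where R1 and R2 are the two lines' unlogged B/A ratios.

Plot ratio against total brightness, because a strong trend can mean that driver strength or background is creating your difference. The ratio reflects accumulated reporter protein, so confirm the result by RT-PCR of the endogenous exon in sorted cells before quoting percent inclusion. If fixation dims the signal too much, image fresh fillets in saline with a dipping objective.

Practice on ten spare larvae this week, and check which color means inclusion in your construct. If your crosses aren't going yet, start today, as wandering larvae take about five days.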